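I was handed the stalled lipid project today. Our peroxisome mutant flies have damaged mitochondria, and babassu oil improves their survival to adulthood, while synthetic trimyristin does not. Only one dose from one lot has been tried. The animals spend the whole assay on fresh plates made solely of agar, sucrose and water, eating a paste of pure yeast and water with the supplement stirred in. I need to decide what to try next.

My first thought is nipagin. That preservative can harm mitochondria and hide a synthetic supplement's benefit even while the natural oil works. If it were present, I would compare food with and without it in mutants and healthy flies before changing the supplement.

But both recipes are fully accounted for, and neither contains a preservative. There is nothing to remove, so ordinary troubleshooting is right. I will check the lot's purity, run a dose series beside the oil, and measure uptake. If those reveal nothing, I will combine trimyristin with the oil's other fats.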